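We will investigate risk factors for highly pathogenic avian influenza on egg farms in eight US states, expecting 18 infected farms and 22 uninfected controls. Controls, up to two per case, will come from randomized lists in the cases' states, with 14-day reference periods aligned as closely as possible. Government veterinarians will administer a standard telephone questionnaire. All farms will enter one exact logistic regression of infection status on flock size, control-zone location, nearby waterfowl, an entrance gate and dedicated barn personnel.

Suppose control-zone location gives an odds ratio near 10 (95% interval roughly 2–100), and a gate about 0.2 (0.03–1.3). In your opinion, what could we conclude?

Farms within a state may share exposures, but controls come from the cases' states and similar periods, so those influences are broadly balanced. Omitting such matching from the model usually pulls estimates towards one, and residual clustering would have to be strong to explain a tenfold association. With only 40 farms, imprecision dominates: the control-zone interval excludes one but spans fiftyfold, while the gate interval runs from strong protection to slight harm.

You could conclude that control-zone location is associated with substantially higher odds of infection, although the size is poorly determined. A gate may be protective, but these data do not establish that.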